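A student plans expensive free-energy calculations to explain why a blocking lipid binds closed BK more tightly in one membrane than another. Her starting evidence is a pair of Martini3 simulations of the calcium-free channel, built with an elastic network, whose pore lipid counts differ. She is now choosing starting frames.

Question 1: What should she check first?

She should count pore water. This model can stay wet where atomistic BK dries, so her frames may not represent block.

Question 2: Which runs does she need?

She needs each membrane wet and dry, with identical weak backbone restraints. Drying means deleting cavity water and keeping it out with a sphere that repels only water.

Question 3: How might her project change?

Drying may increase entry and erase the difference she hoped to explain. Evidence is sparse, so she should compare membranes within each state before proceeding.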